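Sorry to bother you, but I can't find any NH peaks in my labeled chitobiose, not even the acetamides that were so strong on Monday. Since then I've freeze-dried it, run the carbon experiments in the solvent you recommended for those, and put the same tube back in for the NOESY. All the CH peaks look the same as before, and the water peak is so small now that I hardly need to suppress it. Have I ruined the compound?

Your compound is almost certainly fine. The tiny water peak suggests that the solvent for the carbon experiments was D2O. In D2O, the NH protons swap for deuterium and vanish from the proton spectrum, while the CH protons stay put. Your unchanged CH peaks are good evidence that the molecule is intact, and the swap is fully reversible.

To get the NH peaks back:

1. Freeze-dry the sample again.
2. Redissolve it in 90% H2O with 10% D2O for the lock, using Monday's volume (usually 550 to 600 µL in a standard tube). Nonvolatile buffer such as phosphate will still be there, so don't add more.
3. Check the pH and match Monday's value. If you didn't record it, about 5 to 6 works well for acetamides, whose signals weaken at alkaline pH.
4. Leave it for an hour or so at room temperature, then return to Monday's probe temperature, tune, shim and recalibrate the proton pulse.
5. Run a quick 1D before committing to the NOESY. The water will be huge again, so use WATERGATE or excitation sculpting, since presaturation can weaken exchangeable signals. The acetamides should be back at roughly 8 to 8.5 ppm.

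If they are still missing, recheck the pH and load Monday's acquisition parameters. A spectral window narrowed for the CH region can leave out the amides altogether.

Keep any NOESY data you have already collected, because D2O gives a clearer view of the CH contacts near the water signal. Next time, you can save a drying step by finishing all the NH experiments before changing solvent.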